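A cleavage-resistant mouse is meant to reveal what happens when one protein can no longer be cut. But replace both basic residues at the cut site, and the animal can resemble a full knockout, possibly through structural damage. Meanwhile the protein's abundance, location and pairing all look normal. A molecule can pass every test of attendance and still fail at its work.

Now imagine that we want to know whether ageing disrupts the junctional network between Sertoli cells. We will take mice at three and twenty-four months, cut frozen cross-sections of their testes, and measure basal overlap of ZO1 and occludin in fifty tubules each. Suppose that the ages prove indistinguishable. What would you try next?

Notice that we too would be trusting location, which can outlast a failure of assembly. Our basal overlap corresponds to that correctly placed protein, and network continuity to its job. We might announce that ageing spares a network that is actually in pieces.

There is a useful difference, though. Our stain can reveal the defect if we look from another direction. The mesh lies along the tubule wall, and cutting across it hides its gaps.

Basal colocalization in sections can survive fragmentation, so another fifty profiles won't help. Tease apart fresh tubules, fix them whole, and stain for ZO1. Take confocal stacks from the surface, leaving out the far wall, and, provided that the young controls show connected outlines, ask whether the old mice do too.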